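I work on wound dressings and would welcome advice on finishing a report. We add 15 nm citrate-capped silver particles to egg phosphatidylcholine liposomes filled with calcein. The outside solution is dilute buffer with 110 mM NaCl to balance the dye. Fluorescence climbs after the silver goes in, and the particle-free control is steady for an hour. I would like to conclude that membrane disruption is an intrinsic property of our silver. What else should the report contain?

The detail that stands out is the 110 mM NaCl, which was present every time silver met a liposome. With citrate-stabilised gold, similar saline permits rapid leakage that is almost absent in low salt. The salt-only control stays steady because both ingredients are needed. That finding cannot simply be transferred to silver, which also has its own chemistry with chloride, but you need to test it before writing "intrinsic".

First, prepare a single liposome stock with 50 mM calcein in a weak buffer such as 3 mM citrate, and exchange it into buffered sucrose by size exclusion.

Second, make an NaCl medium and a sucrose medium that agree in buffer and pH, each adjusted to the osmolarity you measure for the dye solution.

Third, and most importantly, record release over time in both, with and without silver, holding the ratio of particles to lipid constant.

Fourth, try buffer with neither salt nor sugar added, including a silver-free sample to track osmotic leakage. This tells you whether sucrose is shielding the liposomes.

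Fifth, lyse everything with Triton and calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank). Here F is the signal with silver, Fblank is that medium's control and FTriton is the signal after lysis. Check whether your silver quenches free calcein.

Sixth, compare electron micrographs, light scattering and the silver plasmon peak between media. Salt may aggregate the particles, and particles may bind without causing leakage, neither of which the dye can tell you.

If silver releases dye in both media, you can say that added salt is not required. If it does so only in NaCl, describe the leakage as salt-dependent. That would still matter for a dressing, because wound fluid is salty, although proteins and cells need separate tests. If the report must go out today, limit the claim to the buffer you used.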